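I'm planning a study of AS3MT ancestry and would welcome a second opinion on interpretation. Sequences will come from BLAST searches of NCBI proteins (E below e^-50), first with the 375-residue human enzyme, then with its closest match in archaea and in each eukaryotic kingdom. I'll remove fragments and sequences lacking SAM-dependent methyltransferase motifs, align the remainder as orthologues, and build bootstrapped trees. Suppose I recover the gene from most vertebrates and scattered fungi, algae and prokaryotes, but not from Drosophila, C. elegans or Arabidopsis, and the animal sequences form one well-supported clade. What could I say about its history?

Let's draw the species tree, mark the presences and absences, and ask whether our search could have created the gaps. For a protein of 375 residues, this cut-off corresponds very roughly to 30–40% identity over most of its length. We are recovering even prokaryotic sequences at that threshold, and searching again with queries from each kingdom. A fly, worm or Arabidopsis copy would have to be more divergent than those bacterial proteins to escape, and all three genomes are thoroughly annotated. We may lose the odd sequence elsewhere, but these three absences are probably real. A relaxed profile search and TBLASTN would be cheap confirmation.

Next we should look at the word orthologues. SAM-binding motifs occur in many methyltransferase families, but our strict threshold should exclude most of those, and we can check the conserved arsenic-binding cysteines in the alignment. Family membership still doesn't tell us how each organism got its copy. Scattered occurrence can reflect ancient inheritance with repeated loss, horizontal transfer, or both, so we need the branching order. Eukaryotic groups nested separately among different bacteria would favour transfers, once flanking genes exclude contamination. A tree broadly matching the species tree would favour inheritance.

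So we can say that the sampled animal genes most likely descend from one ancestral copy and, if their branching follows animal relationships, were inherited vertically thereafter. If that clade includes cnidarians or protostomes such as molluscs, the gene predates the fly and worm lineages, and their absences are best read as loss, possibly a shared one because both are ecdysozoans. If it contains only vertebrates, we cannot date it that far back. Beyond animals, we have a widespread but patchily distributed family. The animal clade alone doesn't tell us whether its founding copy came from early eukaryotes or from a bacterium.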